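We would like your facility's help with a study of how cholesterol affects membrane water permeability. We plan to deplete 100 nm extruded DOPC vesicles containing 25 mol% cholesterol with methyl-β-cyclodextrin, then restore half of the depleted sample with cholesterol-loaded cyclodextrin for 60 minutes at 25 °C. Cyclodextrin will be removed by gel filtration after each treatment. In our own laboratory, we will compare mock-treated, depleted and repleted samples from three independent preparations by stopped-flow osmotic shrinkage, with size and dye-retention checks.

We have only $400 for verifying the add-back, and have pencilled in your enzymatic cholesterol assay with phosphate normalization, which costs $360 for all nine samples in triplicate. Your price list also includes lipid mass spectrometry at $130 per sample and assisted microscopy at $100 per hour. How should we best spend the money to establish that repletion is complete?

Complete repletion means that the bilayers are back to one cholesterol for every three DOPC molecules. The enzymatic assay with phosphate normalization measures that ratio for the whole tube, so I need to consider whether anything besides vesicles could carry cholesterol into the collected fractions.

Soluble cholesterol complexes with cyclodextrin are small and should be well separated by gel filtration. However, loaded cyclodextrin can shed cholesterol when diluted, as happens during the add-back and on the column. Large crystals would probably lodge in the resin, but fine aggregates could emerge with the vesicles in the void volume. The assay would dissolve and count them, making an incomplete add-back look complete. Dye retention would not reveal this, and your size check could miss particles close to the vesicles in diameter. I regard it as a modest risk, but it bears directly on your claim.

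Other losses worry me less. Phosphate normalization corrects for vesicles left on the column and for any DOPC removed by cyclodextrin. Cholesterol flips between leaflets quickly compared with your 60 minutes, so it should not be stranded in the outer one. Cyclodextrin also shuttles it between vesicles, and DOPC at this composition forms a single fluid phase, so I do not expect the average to conceal separate rich and poor populations.

Would another service do better? Mass spectrometry would cover only three samples and would count aggregated cholesterol just as readily. Light microscopy could find large crystals, but could neither resolve 100 nm particles nor give their cholesterol content. The enzymatic assay covers every preparation, and at $40 per sample it leaves enough for exactly one more.

I would spend the $360 as planned and the last $40 on a blank of loaded cyclodextrin without vesicles, taken through the same incubation and column, collecting the fractions where vesicles normally elute. With no membranes to accept cholesterol, this should be a demanding test of carryover. If it contains negligible cholesterol and each repleted ratio matches its own mock within assay precision, I would be confident in calling repletion complete.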